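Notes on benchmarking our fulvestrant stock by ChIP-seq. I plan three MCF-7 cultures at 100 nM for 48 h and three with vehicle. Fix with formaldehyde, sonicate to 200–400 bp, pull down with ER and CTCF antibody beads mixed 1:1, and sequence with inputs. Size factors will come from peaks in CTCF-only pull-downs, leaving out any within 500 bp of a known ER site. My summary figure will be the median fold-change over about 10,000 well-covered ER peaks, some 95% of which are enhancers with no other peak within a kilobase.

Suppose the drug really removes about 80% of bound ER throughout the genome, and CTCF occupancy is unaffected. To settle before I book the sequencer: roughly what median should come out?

Losing 80% of bound ER leaves 0.2 of the vehicle signal. Size factors from unchanged CTCF peaks will preserve that drop, even though CTCF takes a larger share of the treated reads. Could constant CTCF signal spill into ER peaks and flatten their response? With 200–400 bp fragments, it reaches only a few hundred bases, and 95% of my peaks have no neighbour within a kilobase. Even if the other 5% were completely masked, the median would only move to about the 53rd percentile of the clean peaks, a negligible shift. Background adds little at well-covered sites. I expect a median treated/vehicle ratio of roughly 0.2, a fivefold drop, or about −2.3 in log2.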